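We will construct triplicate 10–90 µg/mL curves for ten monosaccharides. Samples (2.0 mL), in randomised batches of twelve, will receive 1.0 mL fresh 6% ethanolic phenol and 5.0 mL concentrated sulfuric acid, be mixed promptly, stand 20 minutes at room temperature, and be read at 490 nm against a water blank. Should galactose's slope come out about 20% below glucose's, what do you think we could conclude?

The obvious reading is that galactose gives about 80% as much colour per microgram as glucose under these conditions. That is chemically reasonable, since sugars differ in how efficiently hot acid converts them to the furan derivatives that react with phenol.

Timing could undo this if the colour were still changing quickly at 20 minutes and galactose tubes were consistently read earlier or later than glucose tubes. However, most of the colour forms in the first few minutes, driven by the heat of adding the acid, and it then remains stable for hours. Twelve tubes take only minutes to read, so drift should amount to roughly a percent or two at most. Randomisation also spreads that drift across sugars and concentrations, making it slight scatter that cannot account for a 20% difference in slope.

The straightforward conclusion holds. Galactose has a response of about 0.80 relative to glucose at 490 nm in this protocol, so a glucose curve will underestimate it by about 20%, and its glucose-equivalent values should be multiplied by about 1.25.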